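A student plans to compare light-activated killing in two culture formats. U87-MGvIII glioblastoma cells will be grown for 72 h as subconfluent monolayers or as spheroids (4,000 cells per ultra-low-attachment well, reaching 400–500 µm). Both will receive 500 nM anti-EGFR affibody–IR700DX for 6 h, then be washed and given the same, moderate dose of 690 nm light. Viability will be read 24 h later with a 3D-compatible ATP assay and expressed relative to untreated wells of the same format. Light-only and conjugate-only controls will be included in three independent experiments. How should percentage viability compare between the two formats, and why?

Killing requires bound conjugate and light, and is helped by oxygen. Monolayer cells have ready access to all three. In a 400–500 µm spheroid, the outer cells capture affibody as it diffuses inward, so deeper cells tend to receive less. They also have less oxygen for generating reactive species, whereas 690 nm light is only modestly attenuated over this distance.

Could the core already be dead and distort the comparison? At this size, central hypoxia is plausible, but any necrosis after only 72 h should be limited. Even a dead core 150 µm across would occupy only roughly 3–5% of the volume. Dead cells also contribute almost no ATP, and untreated spheroids would have the same core, so normalisation accounts for it.

The light-only and conjugate-only controls should stay near 100%, while the combined treatment should reduce viability in both formats. Percentage viability should be higher in spheroids than in monolayers, mainly because their inner cells receive less conjugate and less oxygen.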